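This method is for testing an anatomically supported excitatory connection in live Drosophila by optogenetic stimulation and calcium imaging. Recording only in ordinary saline can miss a functional pathway entirely. In mounted virgin males, LC10a visual neurons contact the dendrites of aDN neurons, yet evoke no detectable calcium response there across several stimulation patterns. Effective stimulation does not make such silence conclusive, since LC10a drives another target strongly without drugs.

Inhibition hides the aDN response, and blocking it reveals a dendritic signal. That signal probably travels through the direct contact, although disinhibiting the whole brain could instead open a route through other neurons.

To reveal the response, bathe the brain for 15 minutes in saline containing 150 µM picrotoxin and 50 µM CGP54626, then repeat the stimulation with both drugs present. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, while CGP54626 blocks GABA-B receptors. Also test 300 µM picrotoxin with 50 µM CGP54626, which gives a larger response in male aDNs. Image the dendrites at the contact site and analyze axons separately, because the aDN response is clear only in dendrites.

One way to stimulate is to express CsChrimson, feed the flies 1 mM all-trans-retinal, and give four 5 s trains of 10 ms, 630 nm pulses at 40 Hz, 20 s apart.

Spontaneous activity can appear under picrotoxin, even in cells lacking the contact. Image the same dendrites before and after treatment, alongside vehicle-only flies and drug-treated flies raised without retinal, and accept only stimulus-locked responses that are absent from these controls. Keep the sexes separate, since wiring can differ: female aDNs lack the LC10a contact and show no evoked response even with the drugs.

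Report a response that needs the drugs as a pathway revealed by disinhibition, and test separately whether it is monosynaptic. Bath application does not show where the inhibition acts or which receptor carries it. If the cells stay silent at the higher dose, verify stimulation in a known target and treat the result as inconclusive.

Ordinary saline is enough when a response is already clear, and the mixture cannot test a connection that itself uses the blocked receptors. The recipe is known to work for the male LC10a-to-aDN pathway, and it is a cheap precaution for other fly connections. By default, when an anatomically supported excitatory connection stays silent, block inhibition and image its dendrites again before judging whether it functions.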